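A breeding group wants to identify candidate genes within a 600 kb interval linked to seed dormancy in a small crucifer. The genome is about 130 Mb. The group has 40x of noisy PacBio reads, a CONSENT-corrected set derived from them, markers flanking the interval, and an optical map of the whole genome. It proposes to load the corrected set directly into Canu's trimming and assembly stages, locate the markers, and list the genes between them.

Give Canu the raw reads, and compare its assembly with miniasm alternatives before searching the interval.

**1. Why could the proposed route spoil the candidate list?**

The group needs continuous sequence across 600 kb. Swapping Canu's correction for CONSENT can lower NGA50 by a factor of roughly ten to thirty at this genome size and omit about a third of the sequence. The interval could end up in many pieces, with the responsible gene missing. This can happen even with reads that miniasm assembles well. Support from real data is limited and the cause is unconfirmed, so the group should measure its own outcome.

**2. How should the assembly be chosen?**

Build three versions from the full real dataset: Canu from raw reads, miniasm from corrected reads, and miniasm from raw reads with subsequent polishing. Both miniasm versions are needed because correction can fragment that assembler's output too. Small or simulated genomes are poor guides, as they can mask damage and flip the ranking.

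Assess contiguity and base accuracy, including NGA50 and misassemblies where a reference permits. Check that total length and length in contigs over 50 kb both approach 130 Mb. If Canu has already collapsed on corrected input, return to raw reads before tuning anything.

**3. How can the optical map help if the markers remain on separate contigs?**

It may modestly extend the miniasm assembly of corrected reads. Digest those contigs computationally and place them on the map, retaining low-scoring placements. Single reads carry too few cut sites for this. Number the map fragments consecutively, keeping chromosomes separate. Give each read the fragment numbers covered by its best contig alignment, or none if that contig is unplaced. Renumber within chromosomes to remove unused numbers. Run Kermit with label propagation disabled, so that it removes overlaps lacking shared or adjacent labels without the sequence loss that propagation can cause.

Gains with imperfect maps are uncertain, so compare against the unguided version. Then locate the markers in the best polished assembly and annotate between them.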